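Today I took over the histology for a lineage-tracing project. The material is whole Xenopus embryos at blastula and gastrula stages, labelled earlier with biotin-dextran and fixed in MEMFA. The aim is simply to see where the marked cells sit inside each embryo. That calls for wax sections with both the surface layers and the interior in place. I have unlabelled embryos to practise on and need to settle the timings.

The timing that deserves most thought is xylene. Everything I learned about brittle blocks pushes me towards half an hour, particularly with something so small and crumbly. Here, though, the yolk is a reason to go roughly 25–30 times longer. Such embryos are said to section better after overnight clearing. The likely reason, still unproven, is that a short bath leaves alcohol in the yolk, where it excludes paraffin.

After at least an hour's fixation, then, I want a full day in 70% ethanol, followed by absolute ethanol and absolute isopropanol for 60 minutes each. **Pure xylene comes next, for 12–16 hours** on the fume hood bench. In the morning I will give them 60 minutes in wax at 65°C and embed for 8–10 μm sections. The label tolerates all this.

Since I am relying on one lab's impression, the practice embryos go first. If their yolk falls away, I must resist automatically shortening the xylene. I can split a batch, change only the clearing time, and score how many sections from each embryo stay whole.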